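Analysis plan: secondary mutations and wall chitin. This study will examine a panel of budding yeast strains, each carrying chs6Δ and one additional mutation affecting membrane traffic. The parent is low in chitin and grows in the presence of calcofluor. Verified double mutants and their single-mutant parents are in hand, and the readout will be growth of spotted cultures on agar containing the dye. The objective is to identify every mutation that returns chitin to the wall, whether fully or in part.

The primary screen will use synthetic complete agar buffered to pH 7.0 with about 50 µg/mL calcofluor. YPD at that concentration may score partial suppressors as resistant. Escalation to 100 µg/mL on YPD is excluded because it may inhibit trafficking mutants with unchanged chitin.

**Plates.** Each liter will comprise 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar, sterilized in 900 mL. After cooling, it will receive 100 mL sterile 0.7 M potassium phosphate, pH 7.0, followed by Fluorescent Brightener 28. The buffer is mandatory because the dye otherwise precipitates. Matched plates will omit the dye.

**Calibration.** Reference strains will be wild type, chs6Δ, chs6Δ apl2Δ for strong restoration, chs6Δ apl6Δ for weak restoration and chs6Δ apl1Δ for nonspecific sensitivity. Support for these conditions is limited to one genetic background, so a pilot will precede bulk pouring. We will adopt the lowest concentration that resolves the weak reference from chs6Δ and leaves the nonspecific reference unaffected.

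**Scoring.** Tenfold dilutions will be incubated at 30°C and assessed on days two and three. A candidate is any strain reproducibly inhibited relative to chs6Δ in a dye-dependent manner. Inhibition on synthetic medium alone qualifies. Parallel YPD plates at 50 µg/mL will serve only to help grade strength.

**Confirmation.** Candidates and ambiguous negatives will undergo chitin measurement. Cells (35–50 mg) will be extracted in 6% KOH for 90 minutes at 95°C, washed, and treated with chitinase for 18 hours at 37°C and pH 6.0. Released N-acetylglucosamine will be quantified with borate and dimethylaminobenzaldehyde at 570 nm, using 0–2 mM standards. Content (nmol/mg) equals concentration (mM) multiplied by digest volume (µL), divided by cell mass (mg).

**Interpretation.** Values will be normalized to wild type. Restoration requires a consistent increase over chs6Δ across independent experiments. Any claim that Chs3p reaches the surface will additionally require fractionation.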